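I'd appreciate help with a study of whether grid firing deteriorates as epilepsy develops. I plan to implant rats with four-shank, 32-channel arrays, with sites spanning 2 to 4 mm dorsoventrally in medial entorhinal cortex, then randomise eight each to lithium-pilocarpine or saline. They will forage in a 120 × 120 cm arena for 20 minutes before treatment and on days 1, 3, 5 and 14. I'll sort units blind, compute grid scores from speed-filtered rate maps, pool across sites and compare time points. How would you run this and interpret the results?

Your sites cover a stretch of entorhinal cortex over which grid spacing increases ventrally, so I first wondered whether pooling could turn a change in sampled depth into a change in grid score. Grid score measures sixfold symmetry and is largely independent of scale, although very widely spaced grids score poorly when few fields fit in the arena. To mimic deterioration, sampling would have to shift substantially towards those cells, and do so more in the treated rats. Your sites are fixed, any settling should be small beside a 2 mm span, and the randomised saline group shares both that drift and ordinary unit turnover. I would pool as planned.

Let the rats recover and learn the arena until coverage and baseline maps are stable. Give controls the same lithium, supporting drugs and handling, and standardise the duration of status epilepticus. Record at the same time of day, with video-EEG to identify seizures and keep postictal periods out of the sessions. Fix the speed filter, minimum coverage, spike count and isolation criteria in advance, and confirm placement histologically.

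For each session, report grid scores across all well-isolated principal cells and the fraction exceeding the 95th percentile of time-shifted shuffles. Analysing only cells that still qualify as grid cells would hide the loss you are looking for. Test the treatment-by-time interaction in a mixed model with units nested within rats, remembering that your sample size is eight per group.

A dip on days 1 and 3 that recovers would suggest the acute aftermath of status epilepticus. A decline that persists or deepens through day 14 while controls hold steady would show that grid coding in the recorded population deteriorates during the period when epilepsy is developing.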